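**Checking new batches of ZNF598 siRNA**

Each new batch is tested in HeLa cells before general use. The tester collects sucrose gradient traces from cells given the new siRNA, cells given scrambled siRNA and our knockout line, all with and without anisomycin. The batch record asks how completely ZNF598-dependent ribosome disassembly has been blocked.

1. Score polysomes, 60S and 80S, and log halfmer shoulders separately. ZNF598 loss suppresses the polysome shift into both peaks, whereas anisomycin-induced halfmers survive knockout and would make good batches look weak.
2. Convert areas to fractions of total ribosomal absorbance to correct for loading.
3. Take Δ as anisomycin minus unstressed to isolate the response.
4. Record 100 × (Δscrambled − ΔsiRNA)/(Δscrambled − Δknockout), because the knockout defines complete inhibition.
5. Average regions whose controls separate clearly beyond noise. Check their agreement, since the score is unvalidated in HeLa.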